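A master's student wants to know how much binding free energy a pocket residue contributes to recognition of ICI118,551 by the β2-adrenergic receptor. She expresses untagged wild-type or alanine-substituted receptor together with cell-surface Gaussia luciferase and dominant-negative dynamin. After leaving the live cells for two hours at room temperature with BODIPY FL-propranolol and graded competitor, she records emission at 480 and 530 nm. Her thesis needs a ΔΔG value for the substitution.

**1. Most people would fit two sigmoids and convert the shift into an energy. Why is that unsafe here?**

Bystander BRET responds to receptor abundance at the surface as well as to occupancy. Under her conditions, low ICI118,551 concentrations raise the wild-type signal before displacement sets in, so a sigmoid gives an unreliable midpoint. The ligand may draw receptors to the membrane, which dominant-negative dynamin would not prevent, although this is untested. She cannot assume that the altered receptor is distorted equally, so the errors need not cancel.

**2. How should she collect usable curves?**

Above all, she should carry out the 2-hour incubation on ice, which eliminates the hump for the wild-type pair.

She transfects receptor, luciferase and dynamin plasmids at about 20:1:5, then incubates the cells cold in HEPES-buffered saline with 300 nM tracer and the competitor series. Each receptor needs tracer-only, tracer-free and saturating-competitor controls. Without washing, she adds 5 µM native coelenterazine and reads before the plate warms. She calculates the 530/480 ratio, subtracts the tracer-free value, and scales to tracer alone.

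Because the variant's behavior is unknown, she also runs a parallel room-temperature plate. A reproducible rise above 100% that disappears in the cold suggests a cellular response. One that remains calls for an optical interference test in cells lacking transfected receptor. Neither should be removed by excluding points or constraining the plateau.

**3. How does she obtain ΔΔG?**

She fits each monotonic cold curve to a one-site model, expecting a wild-type IC50 of roughly 10 nM. As binding is slower on ice, she confirms that extra incubation time changes neither IC50. She measures each receptor's tracer Kd on ice, since the substitution may affect that too, and calculates Ki = IC50/(1 + [tracer]/Kd). Then ΔΔG = RT ln(Ki,variant/Ki,wild type), with T about 273 K. A positive value means weaker binding. She reports the temperature because affinities may differ in warmer cells.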